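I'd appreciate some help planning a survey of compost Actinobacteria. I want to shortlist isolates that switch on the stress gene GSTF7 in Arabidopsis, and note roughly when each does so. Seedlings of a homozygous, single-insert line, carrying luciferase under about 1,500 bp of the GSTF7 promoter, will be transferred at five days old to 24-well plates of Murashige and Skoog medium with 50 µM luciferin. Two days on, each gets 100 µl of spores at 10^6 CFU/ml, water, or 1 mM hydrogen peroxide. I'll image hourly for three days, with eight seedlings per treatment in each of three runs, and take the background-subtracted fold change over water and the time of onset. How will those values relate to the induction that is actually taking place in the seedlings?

Your signal reports the activity of an inserted promoter fragment, so the first thing to consider is whether it could disagree with native GSTF7. To spoil the shortlist, the fragment would have to lack a major response element, or the insertion site would have to impose its own response to bacteria. Arabidopsis promoters are compact, and 1,500 bp usually contains the main elements of a stress-inducible gene like this. Every seedling also carries the same insertion, so its general effect on brightness largely cancels in the ratio to water, and peroxide will show whether the reporter responds to stress. There is little reason to expect a misleading ranking.

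Timing should carry over well too. Two days in luciferin lets the substrate equilibrate and runs down previously accumulated luciferase activity, so changes in light mainly follow new synthesis. Making the enzyme adds a lag of roughly an hour or so, which is small over three days. Peroxide should act within hours, while spores will probably take longer because they generally need to germinate first.

Your values should therefore be a good relative measure of induction. Fold changes will separate strong, weak and inactive isolates, although they need not equal the mRNA fold changes numerically, and onset will slightly trail the real start of transcription. Shortlist the isolates that rise consistently above time-matched water controls in all three runs, and report onset to within a few hours.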